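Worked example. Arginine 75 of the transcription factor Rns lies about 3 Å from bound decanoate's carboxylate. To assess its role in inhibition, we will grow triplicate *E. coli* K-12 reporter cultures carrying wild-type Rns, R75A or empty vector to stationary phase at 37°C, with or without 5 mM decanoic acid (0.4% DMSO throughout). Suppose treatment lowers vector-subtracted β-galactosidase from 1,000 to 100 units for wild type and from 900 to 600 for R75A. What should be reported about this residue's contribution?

I first compare each protein with its own untreated level. Wild type retains 10% of its activity, a tenfold inhibition, whereas R75A retains about 67%, a 1.5-fold inhibition.

Could the alanine substitution simply have disrupted the fold? A badly folded activator should activate poorly, yet R75A gives 900 units against 1,000 after vector subtraction. To conceal substantial misfolding, the protein would have to be in enough excess to saturate the promoter, and nothing here suggests that. A subtle change in the pocket remains possible, but global disruption is an unlikely explanation.

Next I ask what else the treatment does. The DMSO is low and matched throughout, so it should not create the difference. Decanoic acid at 5 mM, however, is also a membrane-active weak acid that can affect growth, the proton gradient and protein synthesis. Vector subtraction would not remove a proportional fall in expression. Still, both strains receive the same exposure, and the mutant retains two thirds of its signal. Even if its entire decrease were nonspecific, wild type would show a further inhibition of about 6.7-fold. General stress could therefore explain the mutant's residual response, but hardly the gap between the proteins.

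I would report that arginine 75 is a major contributor to inhibition by decanoic acid and is largely dispensable for activation under these conditions. Replacing it reduces inhibition at 5 mM from 90% to about 33%, while preserving 90% of untreated activity. Together with the 3 Å distance, this supports a role for an interaction between the arginine and the ligand's carboxylate. I would describe the mutant as substantially less sensitive, without claiming that binding is abolished, since the reporter does not measure affinity.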